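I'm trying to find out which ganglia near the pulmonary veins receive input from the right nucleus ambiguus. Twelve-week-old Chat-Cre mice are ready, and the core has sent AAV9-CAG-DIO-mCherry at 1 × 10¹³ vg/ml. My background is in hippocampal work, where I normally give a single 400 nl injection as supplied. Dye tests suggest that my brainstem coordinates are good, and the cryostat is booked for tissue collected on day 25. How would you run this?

Dilute that vector tenfold before loading the pipette: 1 µl plus 9 µl of chilled sterile PBS makes 1 × 10¹² vg/ml. Your hippocampal habits may not transfer, because AAV in the ventrolateral medulla has been linked to sudden toxicity around days 14 to 21. A mouse that looks well after surgery might never reach day 25.

Replace the single bolus with three deposits of 50 nl, roughly 300 µm apart from rostral to caudal, since cardiac neurons are strung along the nucleus. Allow five minutes before each retraction. Your total is 10¹² vg/ml × 150 nl × 10⁻⁶, or 1.5 × 10⁸ vg.

Neither the cause nor the frequency of the toxicity is known, so test this lot in a few animals through day 25. Weigh them and observe breathing and activity every day, with humane endpoints written down beforehand. Go lower if they decline late.

After perfusion, use antibodies against mCherry and PGP9.5, then 0.1% Sudan Black. Treat dim fibers as a detection problem first. Finally, confirm expression in ChAT-positive ambiguus neurons and its absence from Cre-negative controls and the dorsal motor nucleus of the vagus, which also supplies the heart.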